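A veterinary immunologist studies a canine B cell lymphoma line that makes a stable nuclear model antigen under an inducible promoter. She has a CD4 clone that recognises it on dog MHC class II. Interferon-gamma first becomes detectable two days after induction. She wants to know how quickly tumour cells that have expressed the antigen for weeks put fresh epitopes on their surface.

**Question 1. Is two days the answer?**

Not necessarily. Class II presentation can draw slowly on accumulated protein, so newly induced cells may lag by days. Her long-term expressers already have that pool and may replenish much sooner.

**Question 2. How can she observe replenishment directly?**

She should erase existing epitopes and follow their return. After a PBS wash, she holds the cells on ice for 20 minutes in 0.131 M citric acid with 0.066 M Na2HPO4 at pH 3.1. Class II's reputation for acid resistance concerns washes of a few minutes. She then neutralises, washes and recultures. Samples taken at once and over the following hours and days receive 1% paraformaldehyde and then 0.2 M glycine, for 10 minutes each, before washing and T cell assay. Recovery equals (stripped − background)/(unstripped − background), where antigen-negative cells supply the background.

**Question 3. What must she establish for dog cells?**

Support comes only from a few epitopes in human lymphoblastoid lines. She must show that recognition initially falls almost to background, that cells survive reculture, and that added peptide still stimulates the clone. A peptide titration should rule out saturation.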